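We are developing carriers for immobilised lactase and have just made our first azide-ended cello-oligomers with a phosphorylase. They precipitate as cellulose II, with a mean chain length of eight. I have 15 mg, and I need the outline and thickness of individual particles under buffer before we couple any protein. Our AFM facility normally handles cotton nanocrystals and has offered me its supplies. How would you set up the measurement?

Most people would borrow a nanocrystal routine and adsorb a dilute drop onto graphite. With p-nitrophenyl cello-oligomers, however, graphite gives soft, rounded features that the tip follows badly, yet their height looks right. Mica gives measurable, rigid sheets, so start there. Support for this is slim and does not cover azides, so image your batch on both surfaces first.

Cleave about 1 cm² of mica, leave it untreated and apply 60 µL at about 4 mg/mL in water. Allow 16 hours of air-drying at room temperature; dilute, never-dried deposition is untested. Wash with deionised water, remove drops with soft puffs of carbon dioxide and let a hydrophobic border set. Rehydrate under about 220 µL of 50 mM sodium acetate, pH 5.0.

Use low-force tapping with a probe near 0.25 N/m and 5 nm radius. Profile lone sheets several times, expecting about 4 nm plus the end group. Accept only outlines that repeat in both scan directions and on rescanning. State that the carriers were dried and rehydrated on mica.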